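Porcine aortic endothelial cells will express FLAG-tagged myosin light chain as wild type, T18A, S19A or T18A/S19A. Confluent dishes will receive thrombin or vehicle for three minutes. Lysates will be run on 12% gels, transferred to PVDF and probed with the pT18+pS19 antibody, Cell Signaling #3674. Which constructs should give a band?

This draft applies a label to material unlike that in which it earned its name. Untested settings can hold other things that it marks. The G42 mouse line labels fast-spiking neurons in neocortex, for instance, but slower cells in piriform cortex.

Mutants are the new territory here. Although this antibody looks di-phospho-specific in native lysates and immunofluorescence, on blots it also detects S19A phosphorylated at T18 alone. Expect bands for wild type and S19A, and none for T18A or T18A/S19A. To avoid reporting two phosphates where there is one:

1. Add a vector control to identify endogenous light chain.
2. Run the lysates on 10% gels with 30 μM Phos-tag and 60 μM MnCl2, which separate forms by phosphate number.
3. Probe parallel blots for total light chain, pS19 and pT18+pS19, checking that the S19A signal lies at the one-phosphate position.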